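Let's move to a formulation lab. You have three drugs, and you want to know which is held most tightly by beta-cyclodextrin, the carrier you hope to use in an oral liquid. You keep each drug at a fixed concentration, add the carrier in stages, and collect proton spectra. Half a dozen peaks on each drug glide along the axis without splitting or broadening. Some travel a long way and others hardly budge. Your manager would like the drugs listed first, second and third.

Notice that some peaks hardly budge. Small shifts, like nearly straight curves, often give wild dissociation constants. Choose one peak per drug, or average all six answers, and you may get the list backward.

So follow every resolved proton that doesn't exchange, and note which parts of the drug you can't see. Fit each alone, just for diagnosis, using δ = δ₀ + Δδmax·f. With carrier in excess at concentration L, the bound fraction f is L/(Kd + L). When Kd is near the drug concentration P, use [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.

Does each curve flatten? A straight line tells you only Δδmax/Kd, and you can't rank that. Now refit several hundred times, changing the starting guesses and dropping a random point. That reveals shaky fits, but it understates your error, so get confidence intervals from replicates or a bootstrap.

Here comes the decision that matters most. Plot each proton's log Kd against its biggest shift change. If the large, saturating shifts agree, fit one Kd to all that drug's protons together, and display the individual values beside it. The strong signals then carry the most influence, as they should.

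What if those strong signals conflict? You'd suspect it when intervals for their log Kd differences exclude zero, or the joint fit systematically misses their curves. Then you report each apparent constant. Don't assume you've discovered two binding poses, because competing 1:1 geometries give every proton the same Kd. Look for multiple occupancy or artifacts from pH, metals or reference drift.

Next, take about 10,000 draws from your bootstrap distributions, rank each, and count how often each drug takes each place. Finally, rerank without each proton in turn. If the order flips, tell your manager it depends on the probe, and say which one.

Pooling has support for cyclodextrin–drug complexes at roughly 0.1 to 1 millimolar. Still, if the formulation rides on this order, confirm it with a second technique.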